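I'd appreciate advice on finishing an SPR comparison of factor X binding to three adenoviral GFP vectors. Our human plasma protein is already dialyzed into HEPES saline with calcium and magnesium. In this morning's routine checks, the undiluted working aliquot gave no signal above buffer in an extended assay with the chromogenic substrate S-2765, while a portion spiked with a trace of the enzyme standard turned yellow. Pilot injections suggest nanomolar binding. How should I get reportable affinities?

Go ahead with that aliquot as it is. Plasma factor X makes comparisons unfair when it carries active factor Xa, because the protease interferes with some adenovirus types more than others. Such stocks need GGACK treatment and dialysis. However, S-2765 is a Xa substrate, and your concentrated working material was negative while the spike showed that a trace would have been detected. You have no need to add an inhibitor.

Confirm the concentration at 280 nm, and supplement fresh dialysis buffer with 0.1% BSA and 0.05% polysorbate 20 for the run. For each vector, prepare at least four concentrations around the pilot estimate, including one in duplicate. Pass them over lightly loaded surfaces at 50 µL/min, with one prolonged dissociation for any tight binder. Strip bound protein for two minutes using buffer with 3 mM EDTA and no divalent cations, then allow a minute in running buffer.

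Fit the reference- and blank-subtracted curves globally to a 1:1 model. Wherever the fit holds, report KD = koff/kon and compare the vectors directly.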